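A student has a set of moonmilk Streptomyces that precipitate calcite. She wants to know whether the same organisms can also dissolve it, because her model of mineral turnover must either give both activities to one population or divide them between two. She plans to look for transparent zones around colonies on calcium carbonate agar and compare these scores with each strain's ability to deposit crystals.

**1. Most people would begin by adding glucose to the agar to encourage acid production. How could that distort her model?**

Glucose suppresses carbonate dissolution by many moonmilk Streptomyces on minimal agar. With 5 g/l, she should expect the number of halo formers to fall by about two thirds. Strains capable of both activities would be classed as precipitators only, and she might build in a division of labour created by her recipe. Switching to 1:100 nutrient agar would not rescue the screen. Glucose does promote clearing by some strains there, but far fewer dissolvers appear than on minimal agar lacking sugar.

**2. How should she carry out the test?**

First, she prepares a minimal base. A standard one contains, per litre, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. She includes 2 g/l CaCO₃ and sterilises it.

Next, she pours the primary plates without sugar and a matching set with 5 g/l glucose, swirling to keep the mineral suspended. The glucose effect has yet to be confirmed with asparagine as the nitrogen source, and the pairing will show whether it holds in her base.

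She then spots every strain in duplicate on both media and leaves some plates uninoculated. After 4 weeks at 28°C, she scores growth and halos separately. Where neither medium clears, she checks growth and reconsiders the nitrogen source before entering a negative.

**3. Which strains should the model treat as able to do both?**

A halo on either medium indicates a capacity to dissolve carbonate in culture, which is a narrower claim than activity in the cave. The second plate counts because about a tenth of strains clear only with glucose. She should assign both capacities to every precipitator that clears either plate, recording the medium alongside it.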